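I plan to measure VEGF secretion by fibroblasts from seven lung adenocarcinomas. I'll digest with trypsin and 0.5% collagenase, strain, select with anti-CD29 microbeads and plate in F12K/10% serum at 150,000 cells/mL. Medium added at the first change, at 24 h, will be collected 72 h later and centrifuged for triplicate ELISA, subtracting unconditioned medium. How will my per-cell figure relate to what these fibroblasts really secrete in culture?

The first thing to settle is which cells will be in the dish. CD29 is integrin β1, which fibroblasts carry abundantly, but so do carcinoma cells, endothelium and many leukocytes. Your beads will therefore retain much of the digest. The 24-hour change removes unattached lymphocytes and debris, but leaves macrophages and attached tumour cells. Fibroblasts usually take over such cultures through outgrowth and passaging, and your collection ends on day four, before either has done much.

That matters because carcinoma cells and macrophages can both secrete substantial VEGF. As a rough illustration, if 30% of the cells were contaminants secreting five times as much as fibroblasts, your figure would be 2.2 times too high. Contamination at that level or above is quite plausible, and it will differ among the seven tumours. Subtracting unconditioned medium corrects only for the medium's background.

The denominator is a separate problem. Many freshly digested cells never attach, while the survivors may divide. Dividing by the number plated could easily understate secretion per attached cell severalfold, and you cannot rely on that cancelling the contamination.

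Your figure will therefore describe net VEGF accumulation from a mixed tumour culture. Per attached cell, it will most likely overestimate fibroblast secretion, by a different amount for each patient. I would deplete EpCAM-, CD45- and CD31-positive cells, or expand for two or three passages, then confirm that the cultures are positive for PDGFR or CD90 and negative for cytokeratin, CD45 and CD31. Replate at a known density, condition fresh medium, and normalize to viable attached cells counted at the start and end of collection.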